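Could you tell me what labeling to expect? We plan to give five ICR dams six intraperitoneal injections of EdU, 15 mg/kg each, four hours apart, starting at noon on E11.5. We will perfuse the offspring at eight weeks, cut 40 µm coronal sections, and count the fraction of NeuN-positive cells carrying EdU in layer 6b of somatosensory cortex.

Your timetable is built to miss no cells, but your measurement needs animals that live for two months afterward. Whenever a treatment is repeated for completeness, each repeat also adds to what the subject must withstand. The subjects can run out before the coverage is complete, and a burden tolerated at one stage of development may be too much at another.

Here the burden is six maternal injections, and the obstacle is getting the pups born and nursed. Expect almost no adults to count, because at E11.5–E12.5 this regimen loses nearly all pups to stillbirth or abandonment. You couldn't have deduced that from the dose, since about 60% reach adulthood when it is given a day earlier. The reason is unknown.

Survival has to set your schedule before S-phase coverage does. Give four injections of 15 mg/kg, six hours apart, at noon on E11.5, 18:00, midnight and 06:00. This yields viable pups, though the proportion isn't established, so follow pilot litters through nursing and record losses. At birth, compare labeling with a single-injection control, expecting about five times the density of labeled subplate neurons. At eight weeks, expect roughly half to two-thirds of layer 6b neurons to be labeled, and sample several rostrocaudal levels because the fraction depends on where you count.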